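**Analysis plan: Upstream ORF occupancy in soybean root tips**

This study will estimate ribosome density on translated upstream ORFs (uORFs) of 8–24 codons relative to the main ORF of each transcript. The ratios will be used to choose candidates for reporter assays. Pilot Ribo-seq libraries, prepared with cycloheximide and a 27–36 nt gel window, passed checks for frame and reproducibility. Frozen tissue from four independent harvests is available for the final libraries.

**Rationale.** The pilot window omits vacant-A-site footprints (about 21–25 nt), which occur despite cycloheximide. Their possible enrichment near starts, and at stops and in leaders according to a single laboratory, probably depresses uORF ratios. Because reports conflict and direct tests are lacking, we will measure this bias, which may prove small.

**Libraries.** RNase I will be titrated to preserve monosome and disome peaks. The principal change will be a 20–38 nt monosome window. Disome fragments of 50–75 nt will be analyzed independently.

**Validation.** Size classes will be assigned from read ends at stop codons, where we expect common 5′ ends and 3′ ends about 8–12 nt apart. Short reads must be periodic but need not be abundant. Separately normalized profiles will be compared at starts, early codons and stops.

**Outcomes.** We will tabulate short, long and combined densities per codon. Candidates will be ranked by combined uORF density divided by combined main ORF density. Dividing this ratio by its long-only counterpart will estimate each transcript's bias. No shared correction factor will be applied.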